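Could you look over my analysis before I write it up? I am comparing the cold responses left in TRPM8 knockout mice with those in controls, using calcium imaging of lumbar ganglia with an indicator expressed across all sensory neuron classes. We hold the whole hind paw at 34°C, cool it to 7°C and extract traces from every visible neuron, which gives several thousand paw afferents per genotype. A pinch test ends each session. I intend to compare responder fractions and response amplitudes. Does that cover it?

Yes, go ahead. Residual cold sensitivity gets understated when only about 50 units are picked up by mechanical probing, because a sparse, strongly responding class can fall outside the sample. That design needs a separate ice search over warm skin in each genotype. You already apply cold to the whole paw from 34°C and read out thousands of afferents, so a class making up even 1% should appear dozens of times. Compare fractions and amplitudes with the mouse as the replicate, and show the full amplitude distributions so that strong responders remain visible.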